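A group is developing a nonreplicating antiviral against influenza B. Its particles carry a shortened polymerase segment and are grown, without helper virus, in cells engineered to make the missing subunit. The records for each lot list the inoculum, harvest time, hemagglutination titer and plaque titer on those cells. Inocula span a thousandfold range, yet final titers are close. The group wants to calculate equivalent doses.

Let f be the fraction of particles carrying the shortened segment, and m the mean number entering each cell. With random entry, the share of infected cells receiving that segment is

P = (1 − exp(−mf)) / (1 − exp(−m)).

At large m, P approaches 1 because co-infection restores the segment. At small m, P approaches f. If a fraction q of progeny from those cells package it, and all infected cells yield equally, n sparse rounds leave f × qⁿ. Smaller inocula add such rounds. Titers need not change, since the cells supply the subunit regardless.

Dosing therefore needs a measure that follows f. Run replicate RT-qPCR on released particles, with a primer across the deletion junction, and calculate

R = shortened segment copies / mean copies of segments 5 and 8.

A falling R with agreeing references suggests loss. Because RNA alone does not establish potency, set doses by interference: challenge non-complementing cells at multiplicity 0.01 and count released virus by plaques on non-complementing cells.

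This simplified model is an extrapolation for influenza B, so check whether R falls with the inoculum.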